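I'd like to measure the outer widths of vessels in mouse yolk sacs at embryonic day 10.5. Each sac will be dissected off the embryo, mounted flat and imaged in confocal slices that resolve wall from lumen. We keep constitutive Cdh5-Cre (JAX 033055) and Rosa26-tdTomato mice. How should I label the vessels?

Fluorescent blood cells would worry most people, but they lie inside the walls that you're measuring. More generally, trusting one label in a new tissue can add unrelated structures to your measurements, provided that those structures are there.

With this driver, the overlooked cells are sensory neurons. Nearly all dorsal root and nodose neurons recombine, probably during a short embryonic spell of Cdh5 activity, although sympathetic stellate neurons escape. Their axons could pass for fine vessels in innervated tissue, where Tie2-Cre, which spares dorsal root ganglion neurons, is a useful comparison.

The yolk sac has neither neurons nor nerves, so that confusion cannot arise. Cross your two lines, select the fluorescent sacs, and measure from outer wall to outer wall, perpendicular to each vessel.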